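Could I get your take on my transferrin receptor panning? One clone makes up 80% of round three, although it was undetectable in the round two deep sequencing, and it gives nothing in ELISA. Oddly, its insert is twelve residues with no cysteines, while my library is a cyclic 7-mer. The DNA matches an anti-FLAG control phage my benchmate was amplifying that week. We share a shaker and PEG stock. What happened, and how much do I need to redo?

Your benchmate's anti-FLAG phage almost certainly contaminated the selection. A linear 12-mer with matching DNA didn't come from your library, and you probably only need to repeat round three.

It most likely entered while you amplified or precipitated the round two or round three output, then took over by growing faster. Shared PEG is my first suspect, followed by pipettes, flasks and the shaker. Also check whether you capture the receptor with anti-FLAG antibody, which would actively select this phage.

To find your restart point, run PCR with one insert-specific primer and one vector primer on your saved eluates, amplified stocks, PEG and buffers. Include a water blank, and set up the diluted positive control last.

- If the amplified round two stock is clean, repeat round three from it.
- If that stock is positive but the round two eluate is clean, reamplify the eluate first.
- If both are positive, go back to the latest clean round one material and test the naive library too.

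Before restarting, close off the likely routes:

- Replace the PEG/NaCl, media and blocking buffer, and keep your own aliquots.
- Treat benches and compatible equipment with fresh 10% bleach for 10 to 15 minutes, then rinse, since ethanol is unreliable against M13.
- Use filter tips, disposable flasks and a fresh host colony, and amplify on different days from your benchmate.
- Carry a cells-only culture through amplification and precipitation, then titer it. It should give no phage.
- If you use anti-FLAG capture, switch to biotinylated receptor on streptavidin.

You may already have your hits, too. Deep sequence round three if you haven't, discard the contaminant reads, and rank the remaining 20% by enrichment over round two. Test the best 10 to 20 cyclic clones against receptor and a no-target control. If several bind specifically, you can skip the repeat, but don't amplify that pool any further.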